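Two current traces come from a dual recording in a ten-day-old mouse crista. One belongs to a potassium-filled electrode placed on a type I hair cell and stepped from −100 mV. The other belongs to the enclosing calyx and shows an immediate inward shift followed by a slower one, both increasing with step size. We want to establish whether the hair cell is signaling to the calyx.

Such traces arise either through an intact hair cell or when an unsealed pipette drives potassium directly onto the calyx. Both routes follow the command, so grading cannot distinguish them.

With a membrane present, presynaptic current is I = C dV/dt + Iion(V,t). Without one, it reduces to I = V/R. Claiming transmission therefore requires capacity transients and voltage-dependent gating in the same unsubtracted sweeps.

A resistor switches equally in both directions, so symmetric calyx jumps indicate artifact. Lacking hair cell gating, the slow phase should reflect the calyx itself, so step it by +10 mV. Matching time constants support artifact.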